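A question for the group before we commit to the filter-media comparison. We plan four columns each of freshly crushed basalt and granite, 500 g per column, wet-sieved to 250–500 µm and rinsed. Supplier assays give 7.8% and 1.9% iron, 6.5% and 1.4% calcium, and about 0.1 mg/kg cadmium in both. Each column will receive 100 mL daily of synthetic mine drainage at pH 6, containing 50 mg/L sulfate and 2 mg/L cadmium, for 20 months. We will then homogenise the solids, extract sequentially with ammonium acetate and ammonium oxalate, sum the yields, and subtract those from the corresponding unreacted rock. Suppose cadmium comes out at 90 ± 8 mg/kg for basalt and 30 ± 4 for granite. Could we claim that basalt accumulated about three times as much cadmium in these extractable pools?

First I want to know whether these amounts could have come from the feed. Each column meets 0.2 mg of cadmium a day for about 600 days, or roughly 240 mg per kg of rock. The basalt result is then about 37% of the supply and the granite about 12%. Both are feasible, and neither is pinned at the ceiling of complete capture.

The subtraction deserves more thought. Freshly broken grains will sit wet for 20 months, releasing calcium and developing iron oxide coatings, so unreacted rock is an imperfect blank. Weathering could make native elements extractable and mimic accumulation, especially in basalt. But the rock holds only about 0.1 mg/kg cadmium, and liberating all of it would barely touch even the granite figure. Any incoming cadmium caught by new coatings is real accumulation.

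Could the cadmium simply be sitting in leftover pore water? Even assuming a generous 0.3 L per kg, that contributes only 0.6 mg/kg at the feed concentration. An ion entering the column probably sorbs near the inlet, but homogenising the whole bed averages out that gradient.

During extraction, exchangeable cadmium meets acetate first, and oxalate then attacks the poorly crystalline oxides. Some could shift between those steps, which summing accommodates. Some could resist extraction or be caught in calcium oxalate, but the claim concerns operationally extractable pools, and that last loss would more likely understate the calcium-rich basalt than create its advantage.

Taking the errors as independent and reflecting variation among columns, the ratio is 3.0 with an uncertainty of about 0.5. I am confident that such results would support the claim as worded, that basalt accumulated about three times as much cadmium in these extractable pools under this feed, and I would run the comparison as planned.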